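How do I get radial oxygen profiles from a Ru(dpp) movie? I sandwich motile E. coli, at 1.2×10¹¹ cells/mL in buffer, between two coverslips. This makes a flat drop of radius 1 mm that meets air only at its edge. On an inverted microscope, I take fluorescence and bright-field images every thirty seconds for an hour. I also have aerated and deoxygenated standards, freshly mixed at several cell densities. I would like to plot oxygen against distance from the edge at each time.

Your drop's radius is about four times the distance oxygen can penetrate. That distance is L = √(D·c_sat/(k·n)), with diffusivity D, saturation concentration c_sat, cell density n and uptake k, about 4×10⁴ molecules per cell per second in buffer. For you, L is roughly 250 µm.

Expect the centre to go anoxic. Cells there stop swimming and settle on the lower coverslip, scattering light between dye and objective. Oxygen also dims the dye, so this layer reads as oxygen. Your mixed standards contain no sediment and cannot reliably correct it.

1. Outline the dense core in bright-field, without consulting the fluorescence. In a matching drop, confirm at high magnification that its cells are immotile.
2. Redraw the outline in every frame, because a core can appear within minutes and then persist or erode.
3. Mask it and label it "inferred anoxic". This matters more than any refinement of the calibration. Convert the whole drop only in frames without a core.
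4. In the swimming shell, subtract background and average intensity by distance from the edge. Flag the crowded band at the air interface, which may scatter too.
5. Calculate F = I/I_air, then c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the anoxic standard's normalised intensity. Use an empirical curve if intermediate standards show nonlinear quenching.
6. If you need total oxygen, integrate over the shell alone.

Check that the initial shell width is near L and that oxygen approaches zero at the core boundary. A rise further inward signals the artefact, since no oxygen enters through glass. Do not pin the edge to saturation, as slow transfer across the interface can keep it lower.

The size of the scattering bias has not been established, and the central zero remains an inference. Lifetime imaging would let you test it.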